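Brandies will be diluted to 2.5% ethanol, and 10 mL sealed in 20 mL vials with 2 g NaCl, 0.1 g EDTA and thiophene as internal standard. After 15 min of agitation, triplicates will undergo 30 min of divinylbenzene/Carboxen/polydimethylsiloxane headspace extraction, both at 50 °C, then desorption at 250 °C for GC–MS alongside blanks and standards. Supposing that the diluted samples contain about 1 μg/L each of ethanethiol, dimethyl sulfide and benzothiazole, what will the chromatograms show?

The mass spectrometer responds to what the fiber retains and releases, which need not mirror the liquid. Each vial holds only about 10 ng of each analyte, alongside roughly 200 mg of ethanol and comparatively abundant esters and higher alcohols competing for adsorption sites.

Warming affects the three compounds differently. Benzothiazole, boiling near 230 °C, is limited by transfer into the headspace and benefits. Ethanethiol and dimethyl sulfide, boiling near 35 and 37 °C, already escape readily, so they gain less while their exothermic adsorption weakens. As a rough estimate, fiber affinity halves between 35 and 50 °C, and displacement during the 30 min extraction adds to that loss. At these amounts, a severalfold loss can decide detection. Thiophene is better retained and will not fully correct for it.

Ethanethiol can also oxidise to diethyl disulfide in the warm vial, on Carboxen or in the injector. EDTA suppresses metal catalysis in the liquid but cannot protect the fiber. A missing thiol peak could therefore look exactly like a thiol-free brandy, even with clean blanks and a good thiophene peak.

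The likeliest chromatograms show a clear benzothiazole peak, a weak dimethyl sulfide peak, and little or no ethanethiol, possibly with some diethyl disulfide. Whether the two light compounds clear the detection limit requires a 1 μg/L spike into diluted brandy. Extraction at about 30 to 35 °C, with selected-ion monitoring and matrix-matched calibration, should serve them better, with derivatisation if ethanethiol remains poor.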